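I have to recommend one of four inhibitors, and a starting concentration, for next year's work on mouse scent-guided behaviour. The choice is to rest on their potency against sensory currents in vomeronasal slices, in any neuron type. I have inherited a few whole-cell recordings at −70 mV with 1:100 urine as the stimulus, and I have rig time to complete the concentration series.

My ranking will depend on partial blocks, and urine currents of a few picoamperes cannot resolve those. I could end up choosing a compound on noise. I will rebuild the curves with 10 nM estradiol disulfate (E1050), budgeting time to find the scarce apical responders. At roughly 500 pA, even 20% inhibition is 100 pA. Support for that amplitude is limited, so I will check it in our colony. Then I will fit 1 − I(drug)/I(control) from each cell against concentration and rank the apparent IC50 values, which apply to these steroid-sensitive neurons.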